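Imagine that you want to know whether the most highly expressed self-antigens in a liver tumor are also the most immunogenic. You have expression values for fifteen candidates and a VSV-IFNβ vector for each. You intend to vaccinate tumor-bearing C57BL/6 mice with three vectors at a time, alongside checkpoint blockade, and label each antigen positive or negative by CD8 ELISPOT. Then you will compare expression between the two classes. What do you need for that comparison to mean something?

Above all, you need negatives that you can believe. Most of you would take spleens ten days after the last dose, because you expect contraction after that. But the CD8 response to a tumor self-antigen can keep growing for weeks, and in a pool each vector gets only a third of its full dose. The response can be invisible on day 10 and detectable on day 30. Harvest early, and you may put immunogenic antigens in your negative class. Expect that even with blockade.

We know this delayed rise for one antigen, Lcn2, in this system. We don't know why it is slow, and day 30 need not be the peak.

So first, fix the deciding harvest in advance, about thirty days after the final dose. Begin treatment soon enough that your controls live to see it, and write down every death, because survivors alone can flatter a response.

Second, give every candidate the same dose, 3 × 10^6 pfu. Include an irrelevant-antigen vector at the same total dose with the same blockade, and a group on blockade alone.

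Third, purify CD8 cells and run a 48-hour IFNγ ELISPOT against the tumor cells. Unstimulated wells give you background, unrelated tumor cells check specificity, and candidate peptides tell you which pool member is being recognized.

Fourth, subtract unstimulated spots from stimulated spots, multiply by a million, and divide by the CD8 cells plated. A positive must exceed the vector controls harvested on the same day.

Fifth, give each negative another chance, alone, at the full 10^7 pfu.

Remember that these labels describe immunogenicity. Whether an antigen improves survival over blockade alone takes a separate experiment. For today's question, hold the expression comparison until the day 30 results and the individual retests have settled your labels.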